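A fusion partner adds surfaces and occupies space, so it can change what its carrier does. Inactive Parkin, an enzyme that ordinarily needs its activity to collect on damaged mitochondria, collects there when given a tag that pairs with itself. The linked molecules probably hold on more firmly together.

Conversely, fluorescent proteins inserted into the moving loops of a hinged binding protein can yield fewer working sensors than the same additions at its ends. They probably hinder folding or closing. In each case, the construction helps determine the result.

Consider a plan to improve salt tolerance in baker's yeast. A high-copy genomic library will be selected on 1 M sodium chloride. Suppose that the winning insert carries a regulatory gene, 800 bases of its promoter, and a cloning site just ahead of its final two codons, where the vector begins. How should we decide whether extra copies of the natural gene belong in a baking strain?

Here a decision about a natural protein rests on a modified one, whose interactions may differ. Vector sequence supplies the fusion partner, and salt tolerance corresponds to recruitment or sensor response. The parallels cannot give the direction of error, but selection favours any alteration that helps growth. We might therefore build a strain around a gene whose normal product does nothing useful.

Changing the attachment, as one would for Parkin or a sensor, is insufficient. An unrelated C-terminal epitope can mimic the junction's effect and appear to confirm a dosage benefit.

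First sequence both junctions and translate through to the vector's first in-frame stop. Then clone the intact, untagged gene, including its promoter and 3′ UTR, into the library vector. Test it on the same salt plates as the winner and empty vector. Similar tolerance supports proceeding with the natural gene. Otherwise, rebuild and test the exact library variant.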